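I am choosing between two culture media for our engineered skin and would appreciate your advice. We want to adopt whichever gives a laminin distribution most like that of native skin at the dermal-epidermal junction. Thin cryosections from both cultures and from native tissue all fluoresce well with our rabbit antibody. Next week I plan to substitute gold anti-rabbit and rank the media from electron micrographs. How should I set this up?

Your ranking depends on having enough particles to see a distribution. In compact basement membrane, gold anti-rabbit may give very few despite good fluorescence, likely through poor penetration, and both media could then look equally deficient. Build in a bridge for all samples: follow the rabbit primary with unconjugated goat anti-rabbit IgG, then detect that with gold anti-goat IgG, washing between incubations. Do not assume the benefit carries over to skin. First confirm on native tissue that this beats two-layer labeling while a no-primary section stays clean, and then compare the media.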